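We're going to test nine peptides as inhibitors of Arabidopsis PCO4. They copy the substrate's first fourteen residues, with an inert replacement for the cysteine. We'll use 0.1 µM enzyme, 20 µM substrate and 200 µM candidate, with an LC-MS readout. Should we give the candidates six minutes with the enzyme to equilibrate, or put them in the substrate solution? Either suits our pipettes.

The two schemes differ in whether the enzyme handles a counterfeit substrate before it sees a real one. Unproductive binding can alter an enzyme's later behaviour, and a control without the ligand won't share that alteration.

Your peptides are just such counterfeits, and PCO4 preincubated with mimics like these can run several times faster than its matched control. They probably leave it in a more active conformation. The gain can outweigh real inhibition, so your first scheme could label the best of the nine an activator.

Put them in the substrate solution, and call inhibitors from those wells. Run the six-minute preincubation alongside as a separate test, giving each arrangement its own vehicle and unrelated-peptide controls. A higher ratio to vehicle after the wait suggests priming, and a lower one suggests slow inhibition. Confirm hits by dose-response, still adding candidate and substrate together.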